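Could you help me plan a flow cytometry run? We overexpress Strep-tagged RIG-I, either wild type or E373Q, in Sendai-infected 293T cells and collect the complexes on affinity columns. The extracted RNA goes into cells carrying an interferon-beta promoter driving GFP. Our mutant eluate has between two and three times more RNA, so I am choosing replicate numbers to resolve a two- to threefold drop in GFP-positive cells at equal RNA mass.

Design the run around your detection limit, because the mutant sample will probably resemble a negative control. Lacking hydrolysis, E373Q apparently remains lodged on host RNA and largely misses viral RNA, so the loss far exceeds dilution. Set gates using cells given irrelevant-protein pulldown RNA from infected cultures. Titrate wild-type RNA until its response disappears. If the mutant is undetectable, report its relative activity as below the lowest detectable wild-type dose divided by the mutant dose. This expectation comes from ISRE reporters, so confirm it with a small GFP pilot first.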